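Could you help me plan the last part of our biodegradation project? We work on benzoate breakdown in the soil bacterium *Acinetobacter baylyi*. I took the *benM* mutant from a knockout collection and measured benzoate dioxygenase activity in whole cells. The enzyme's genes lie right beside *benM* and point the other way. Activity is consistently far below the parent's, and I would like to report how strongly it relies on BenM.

A collection mutant lacks everything between its construction primers' homology arms, whichever gene its label names. If that stretch includes the start of *benA* or its promoter, activity can vanish regardless of BenM's role, in every replicate.

First, find those arms in the parent genome, or sequence both cassette junctions. Check the interval against the current annotation on both strands. If the *ben* operon and its control sites are intact, proceed. Otherwise, report a combined disruption, make a smaller deletion within *benM* that spares the intergenic DNA, verify its junctions and repeat your assay.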